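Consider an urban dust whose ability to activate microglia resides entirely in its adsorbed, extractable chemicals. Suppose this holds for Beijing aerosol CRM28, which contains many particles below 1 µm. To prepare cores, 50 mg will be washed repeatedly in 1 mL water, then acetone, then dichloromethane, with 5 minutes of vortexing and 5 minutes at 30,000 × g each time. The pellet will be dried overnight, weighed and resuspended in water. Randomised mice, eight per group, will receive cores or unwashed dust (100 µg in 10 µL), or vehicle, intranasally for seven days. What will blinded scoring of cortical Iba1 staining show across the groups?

The prediction depends on whether washing removes the active chemicals and whether it changes the particles enough to confuse the comparison. Water extracts salts and soluble metals, while acetone and dichloromethane extract polar and nonpolar organics. Each wash uses only 20 volumes per unit mass, but if the pellet retains roughly a tenth of the liquid, repeated washes rapidly dilute whatever has dissolved. Tightly bound traces may persist, although material that resists all three solvents is unlikely to be released in an active dose in the nose.

Loss of fine particles is another possibility. By a rough Stokes estimate, a 100 nm particle of density 2 g/mL travels several centimetres through water in five minutes at 30,000 × g, farther than the depth of the liquid. Mineral and soot particles also sink in both organic solvents. Losses should therefore be confined mainly to the very smallest particles and to soluble material. Weighing the dried pellet corrects the dose, leaving it somewhat richer in insoluble particles than the same mass of unwashed dust.

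Drying could also produce aggregates that deposit differently, although the starting dust is itself a dry, partly agglomerated powder. This would matter if the cores had activity of their own that clumping could hide. Under the stated assumption they have none, so a size shift cannot change the expected ranking. Dispersing both suspensions identically and comparing their sizes would still help anyone arguing backwards from the staining to the mechanism.

Unwashed dust should therefore produce greater cortical microglial activation, seen as a larger Iba1-positive area and enlarged cell bodies with shorter, thicker processes. Mice given cores should resemble vehicle controls, with the usual baseline Iba1 staining of ramified microglia.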